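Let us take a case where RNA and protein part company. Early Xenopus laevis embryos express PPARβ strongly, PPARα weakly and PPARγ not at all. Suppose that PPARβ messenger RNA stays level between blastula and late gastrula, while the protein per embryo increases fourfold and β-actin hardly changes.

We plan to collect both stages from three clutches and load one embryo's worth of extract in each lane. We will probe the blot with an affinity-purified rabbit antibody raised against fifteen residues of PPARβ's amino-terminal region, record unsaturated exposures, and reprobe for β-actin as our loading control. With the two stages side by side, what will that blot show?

We start with what goes into each lane: one embryo's worth of extract. Cell number rises greatly between these stages, but the embryo isn't feeding and its total protein changes little. Four times the PPARβ per embryo therefore means four times as much per lane, and dividing by steady β-actin preserves that ratio. The level messenger RNA doesn't enter our calculation, because the antibody sees protein.

Could we also be detecting another PPAR and flattening the difference? We would need it to be both abundant and well recognised. PPARγ is absent, PPARα is weak, and the amino-terminal region is poorly conserved between subtypes, so we can set that aside.

What about leftover signal when we reprobe? PPARβ runs fairly near actin, but its residue would have to overlap and rival the signal from a far more abundant protein. After ordinary stripping, that is unlikely.

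So we should see a PPARβ band at the same position in both lanes, roughly four times stronger at late gastrula in each clutch, with nearly equal β-actin bands. Alongside the level RNA, that points to regulation or accumulation at the protein level, though the blot won't separate synthesis from stability.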